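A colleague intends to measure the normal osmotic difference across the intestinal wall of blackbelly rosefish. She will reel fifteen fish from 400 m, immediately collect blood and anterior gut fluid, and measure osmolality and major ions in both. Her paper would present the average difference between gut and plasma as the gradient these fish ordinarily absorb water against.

The plan needs a recovered group. Anterior fluid taken on landing is about 1.5 times as concentrated as it is after recovery, with over three times the Na⁺ and reduced Mg²⁺. Recovered fish have gut osmolality matching plasma, so her gradient could be a product of capture. Seawater intake is the leading, still untested, explanation.

She should maintain fish at 6°C until successive samples agree, then check whether a simulated ascent recreates the difference. She should calculate the resting gradient from recovered fish and withhold any claim that deck values represent life at depth.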